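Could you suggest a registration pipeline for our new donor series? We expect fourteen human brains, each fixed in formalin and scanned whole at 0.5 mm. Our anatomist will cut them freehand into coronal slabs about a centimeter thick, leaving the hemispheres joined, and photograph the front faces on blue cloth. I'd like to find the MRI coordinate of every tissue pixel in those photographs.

Plan to fit a curved surface for each face, because that is generally what a freehand cut matches in the scan. Even a flexible 2D warp leaves anatomy sampled at the wrong depth.

Mask out the cloth and any damage, convert to grayscale and downsample to 0.5 mm. Minimize the summed distance between eight-neighbor modality independent neighborhood descriptors with a bounded, gradient-free optimizer.

Starting from a manual placement, search rigidly across 20 mm of depth and a 30° range per axis. Follow with a 3D affine fit and an in-plane warp on about 32 control points. Then comes the essential stage: optimize the in-plane and depth displacements together. The latter sometimes reach 6.5 mm, so give your bounds more room than that.

Review the Jacobian and gray-white overlays throughout, covering both sides and the midline. Typically one fit aligns everything, and you should keep it. If local mismatches remain, fit each hemisphere under its own 3D mask and blend smoothly. Little evidence backs that option, so accept the blend when your overlays confirm it.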